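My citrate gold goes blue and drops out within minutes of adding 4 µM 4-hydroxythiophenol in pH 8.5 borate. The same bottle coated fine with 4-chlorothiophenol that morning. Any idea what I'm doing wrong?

Most likely the problem is the reporter itself. Thiols displace the stabilizing citrate, and thiophenols with electron-donating para groups such as hydroxy leave the gold with less negative charge than those with withdrawing groups such as chloro. So a dose that suits the chloro compound can crash this one, even though it is more polar. Your morning prep largely clears the gold.

If you can change reporter, use 4-nitrothiophenol or 4-mercaptobenzonitrile, whose strongly withdrawing groups (large positive Hammett σp) preserve more charge.

If you need this one, I'd protect the particles first. Add 5 kDa thiol-PEG to about 0.2 µM, wait 15 minutes, then add reporter to 0.5 to 1 µM with rapid mixing. After ten minutes, top up the PEG to 2 to 5 µM and leave for an hour before spinning. Keep that first dose small so there is room for reporter, and include carboxyl PEG if you plan to couple antibodies.

A less likely candidate is the reporter stock, especially if it is old, contains acid or base, or brings in more solvent. Make it fresh and keep solvent below 1%.

To distinguish these, try 100 µL portions with a matched solvent blank and 0.25, 1 and 4 µM fresh reporter. A blue blank implicates solvent or buffer, while failure only at higher doses points to charge loss. If all stay red, blame the old stock.

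If you must avoid PEG, try the lower dose in 2 mM borate at pH 9.5, or switch to 4-mercaptobenzoic acid, which carries its own charge.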